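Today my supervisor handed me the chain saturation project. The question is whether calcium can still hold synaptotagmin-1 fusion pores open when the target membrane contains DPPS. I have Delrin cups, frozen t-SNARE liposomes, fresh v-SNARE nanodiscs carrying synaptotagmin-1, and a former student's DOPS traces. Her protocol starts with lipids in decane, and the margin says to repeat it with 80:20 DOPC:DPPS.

My first thought was to swap the powder and paint, but DPPS will not dissolve adequately in decane. Even a tight seal might hold too little of it. Retreating to DOPS would discard the saturated chains I am asking about, so I will start from water.

For 0.5 mL at 30 mM, I need 9.4 mg DOPC and 2.3 mg DPPS. I will mix 5 µL of that suspension with 1 µL of t-SNARE liposomes, spot it on the aperture, and dry the cup on its side under vacuum for an hour. Then I will mount it promptly, add trans buffer, and press on the top until the plug clears. With cis filled, I can close the hole using plain decane on a fine brush. Nanodiscs go in after thinning, a cis wash, and a quiet baseline.

Fresh DOPS controls get identical handling. Calcium should stabilize their pores and leave DPPS pores unchanged. If both respond, I will question DPPS incorporation first, since I have no direct measure of it.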